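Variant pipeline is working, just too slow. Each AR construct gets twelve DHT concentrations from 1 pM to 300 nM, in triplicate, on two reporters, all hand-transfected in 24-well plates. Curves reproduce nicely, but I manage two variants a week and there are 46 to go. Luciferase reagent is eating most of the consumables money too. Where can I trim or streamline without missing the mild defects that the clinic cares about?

Move to 96-well plates and transfect in bulk. Keep enough doses to fit an EC50, since mild defects often disappear at saturating DHT.

1. Reverse-transfect one cell suspension per construct, starting around 10,000 cells and 100 ng total DNA per well. Keep AR plasmid low, because overexpression masks defects.

2. Use vehicle plus seven concentrations: six at threefold steps around that reporter's wild-type EC50, and one at 100 nM. A natural promoter such as PSA can need more DHT and rise more steeply than tandem elements. This varies between labs, so check your existing curves and use twofold steps if the rise is steep. Dose by multichannel from a master plate.

3. Run duplicates on three separate days, since independent transfections matter more than extra wells.

4. Screen with whichever reporter better separates known mild variants. Five variants plus wild type fit per plate, so all 46 need about 30 plates, or five weeks at six plates weekly.

5. Try 25 µL of each luciferase reagent per well in white plates, checking linearity. Homemade reagents can save more.

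First, confirm that the new format resolves two known mild variants from wild type. Keep plates humidified, rotate positions, fit with the slope free, and report EC50 and maximum relative to wild type on the same plate.

Reserve full curves, the second reporter and a western for borderline results or clinically convincing variants that look normal. For those, an N/C interaction assay can reveal defects that standard reporters miss.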